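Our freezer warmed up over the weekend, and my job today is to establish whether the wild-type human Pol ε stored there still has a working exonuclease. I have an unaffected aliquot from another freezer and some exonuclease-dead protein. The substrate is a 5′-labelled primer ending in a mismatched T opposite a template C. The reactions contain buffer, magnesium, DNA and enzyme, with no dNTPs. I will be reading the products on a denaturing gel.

That template C makes me pause briefly. When Pol ε has to copy past C with dGTP missing and the other nucleotides high, wild type can insert A and continue about as often as exonuclease-dead enzyme. Similar lanes in that experiment would not show that the exonuclease had failed. But read-through requires synthesis, and my tubes contain no dNTPs. I am watching removal of an existing mismatch directly, so the routine excision test will do.

1. I will anneal the primer with a slight excess of template, so that free primer does not contribute misleading digestion products.
2. I will prepare four reactions from one mix, containing the warmed stock, the unaffected stock, the exonuclease-dead protein or no enzyme. The three proteins go in at equal concentrations.
3. I will save a starting sample, incubate at 37 °C and transfer aliquots into formamide and EDTA at intervals over the first few minutes.
4. After heating and running the samples, I will measure the intact primer and all the shorter bands.
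5. I will calculate percent excised as 100 × shortened / (shortened + intact), subtracting the value without enzyme.
6. I will compare the early slopes for the two wild-type stocks. If most primer has gone by the first sample, I will dilute both and repeat, since a finished reaction could hide partial damage.

Shortening at the reference rate, with little or none in the negative controls, means that the exonuclease survived. Clearly slower shortening means that the stock lost activity.

Accounts of how this enzyme behaves at C are not consistent between labs, and the unaffected aliquot gives me my own check that this particular mismatch is removed. If that lane works, I have no reason to order other templates, and I can decide about the stock today.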